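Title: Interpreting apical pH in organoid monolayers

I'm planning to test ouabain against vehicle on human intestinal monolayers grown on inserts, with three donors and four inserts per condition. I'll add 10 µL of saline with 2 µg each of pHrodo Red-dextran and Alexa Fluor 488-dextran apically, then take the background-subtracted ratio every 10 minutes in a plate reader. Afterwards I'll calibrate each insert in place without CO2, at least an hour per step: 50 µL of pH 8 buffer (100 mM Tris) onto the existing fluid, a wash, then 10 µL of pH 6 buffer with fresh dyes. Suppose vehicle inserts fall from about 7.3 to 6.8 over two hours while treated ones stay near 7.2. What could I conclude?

Let's follow the dyes from the pipette to the ratio. Both start in a thin apical film, where pHrodo brightens with acid and Alexa 488 provides the reference. Water absorption or evaporation concentrates them together, and similarly sized dextrans should leak at similar rates. Some enters acidic endosomes, where pHrodo is brighter, but fluid uptake over two hours should be tiny beside 10 µL, so it is unlikely to mimic half a pH unit.

Next we add 50 µL and dilute everything sixfold. Could that move our pH 8 anchor? Both dyes dilute equally and the same amount remains in the light path. At a starting 0.2 mg/mL of each conjugate, quenching between molecules should be slight. Any remaining optical effect would apply to both groups, shifting absolute values without plausibly creating their divergence. The concentrated Tris should also overwhelm the original fluid's buffering.

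The wash then removes the old dye, and the pH 6 step restores the original amount and volume. Because pHrodo's response is curved, interpolating between two anchors could misplace intermediate values by roughly a tenth or two of a unit. It cannot turn a flat trace into a falling one.

We can conclude that these monolayers acidify their apical fluid and that ouabain largely prevents it, by about 0.4 pH units at two hours, with absolute values approximate. That doesn't identify the transporter, since ouabain could inhibit an apical H+/K+-ATPase or act through Na+/K+-ATPase and the gradients and barrier that it maintains.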